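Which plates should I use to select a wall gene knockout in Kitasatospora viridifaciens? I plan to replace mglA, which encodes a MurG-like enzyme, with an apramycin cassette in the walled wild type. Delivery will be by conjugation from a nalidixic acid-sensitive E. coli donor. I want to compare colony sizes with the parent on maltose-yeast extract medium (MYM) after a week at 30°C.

Best answer: Donor overgrowth is the common complaint, but nalidixic acid will suppress yours.

Removing one of two overlapping wall enzymes does raise a question, because such a mutant can be impossible to recover on a medium where it would later grow well. In this species that happens when murG is deleted and the cells must rely on MglA. For reasons still unknown, those mutants need selection on high-sucrose LPMA before moving to MYM.

You are removing mglA from the wild type, so MurG stays in place, and that deletion is readily obtained on MYM. Select on MYM with apramycin at 50 µg/mL and nalidixic acid. Restreak on the same medium, screen for loss of the vector backbone, confirm the deletion by PCR, and go straight on to your colony measurements.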